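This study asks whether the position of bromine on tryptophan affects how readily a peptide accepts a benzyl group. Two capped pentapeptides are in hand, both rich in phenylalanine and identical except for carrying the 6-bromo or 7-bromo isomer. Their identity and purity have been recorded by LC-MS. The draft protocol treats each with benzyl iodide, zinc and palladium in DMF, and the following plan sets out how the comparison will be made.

Solvent will be fixed before the isomers are compared. In neat DMF, poorly dissolved peptides tend to couple sluggishly and shed bromine, so a solubility difference could masquerade as a positional effect. Warming or extra reagent cannot be trusted to remove that problem.

Both peptides will first be inspected at reaction concentration in 3:2 DMF/DMSO, our default if DMF alone leaves solid. DMSO supplies dissolving power and permits Negishi coupling, while keeping it the minor component generally gives more product than using it neat. Evidence for the blends is limited to one 6-bromo peptide, so small pilots will also cover 3:1. The final comparison will use one shared solvent and iodide loading.

To activate the zinc, we will stir it for about four minutes in 2% aqueous HCl, then rinse rapidly with water, ethanol, acetone and dry ether. It will spend one hour under vacuum at 100 °C, be kept under argon and receive another 30 minutes of drying before use.

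Each peptide will be taken up in the anhydrous blend and sparged with argon for 30 minutes. Zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) will be placed under argon, and solvent, benzyl iodide (four equivalents) and peptide will follow in that order. Vials will be purged for five minutes, closed and stirred hard at 40 °C for 24–48 hours, with equal times for both isomers.

The endpoint is the product's share of the combined product, bromide and debrominated peak areas at 220 nm. The last is identified by a 78 Da drop from the bromine-79 precursor. Total conversion is unsuitable because it includes this by-product. Our benchmark is 80–90% product with debromination below 10%. The 7-bromo isomer is expected to lag, but we will verify dissolution and dryness before attributing any gap to position. Cooling, centrifugation, reversed-phase HPLC and NMR will complete each run.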